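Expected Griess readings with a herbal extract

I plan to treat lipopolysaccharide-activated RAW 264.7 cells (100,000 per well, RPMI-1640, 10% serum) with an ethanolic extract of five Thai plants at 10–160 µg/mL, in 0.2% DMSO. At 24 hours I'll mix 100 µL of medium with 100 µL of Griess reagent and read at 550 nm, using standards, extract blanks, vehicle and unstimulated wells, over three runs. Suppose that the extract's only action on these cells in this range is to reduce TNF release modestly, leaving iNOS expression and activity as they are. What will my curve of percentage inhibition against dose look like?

The signal begins with iNOS making nitric oxide from arginine. Toxicity could lower it by removing working cells, but 30% inhibition would need a roughly comparable loss of cells or function, which the supposition excludes. Reduced TNF feedback could matter only by changing iNOS, which is also stated to be unaffected.

Once released, nitric oxide partly escapes, partly becomes nitrate, which Griess reagent misses, and partly becomes nitrite, which accumulates to roughly tens of micromolar. Those fractions should be similar across wells unless the extract intercepts some. Plant phenolics can scavenge nitric oxide or compete for nitrite when the reagent acidifies the sample, and extract blanks would not reveal either loss. A substantial effect would require diverting several micromolar or more. That is conceivable at 160 µg/mL, but only a fraction of a crude extract is reactive, serum binding and a day in medium diminish it, and sulfanilamide is present in vast excess during detection. A small effect at the top dose is more plausible than a strong dose response.

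Finally, the azo dye is read at 550 nm. Extract colour could add absorbance and mimic negative inhibition, but the matched blanks subtract it.

The curve should therefore be essentially flat near 0% inhibition from 10 to 160 µg/mL, with rough scatter of ten percentage points either way and no IC50. Treated wells should resemble stimulated vehicle wells, well above unstimulated ones. The TNF reduction will be invisible here and needs its own assay, such as an ELISA.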